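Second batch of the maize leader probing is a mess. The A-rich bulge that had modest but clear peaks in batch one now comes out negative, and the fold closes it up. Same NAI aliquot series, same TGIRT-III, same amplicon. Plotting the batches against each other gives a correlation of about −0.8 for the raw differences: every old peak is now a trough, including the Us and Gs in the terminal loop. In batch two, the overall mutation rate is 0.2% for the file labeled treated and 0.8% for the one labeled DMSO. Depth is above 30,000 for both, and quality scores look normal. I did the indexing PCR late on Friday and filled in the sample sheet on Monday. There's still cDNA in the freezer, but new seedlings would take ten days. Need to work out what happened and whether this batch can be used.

Your treated and DMSO labels are almost certainly swapped, and the batch is very likely usable. NAI adds mutations, so 0.8% is what you'd expect for treated RNA and 0.2% for the control. Subtracting them backwards turns every peak into a trough, and the folding program then treats the negative bulge as unreactive and closes it. Dead reagent would give a flat profile, and a real structural change wouldn't invert everything.

The likeliest slip is in Monday's sample sheet, followed by exchanged index primers or templates on Friday, then a tube mix-up earlier on. Compare the indexes in the FASTQ headers with any Friday notes or tube labels, and check the other samples on that sheet in case a whole row shifted. Then rerun the pipeline with the two inputs exchanged. Don't just flip the sign of the final reactivities, because background filtering and normalization both need redoing. The correlation will become about +0.8 automatically, so that isn't independent confirmation. A better check is to compare the unsubtracted profiles: the 0.8% file should share its peaks with batch one's treated sample, and the 0.2% file should resemble the old DMSO control.

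If your records reveal the error, correct it and use the data. If they don't, repeat the amplicon and indexing PCRs from the frozen cDNA with fresh indexes. About 5,000 to 10,000 reads each is plenty to identify them. If the treated cDNA now gives the higher rate, the swap happened after reverse transcription. If it is still reversed, the cDNA tubes or something upstream were mislabeled, and I'd use the batch provisionally while growing a confirming replicate.

Keep the original files unchanged and document the reassignment. Sowing seeds today is cheap insurance, but I'd expect the bulge to reopen with the reanalysis alone.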